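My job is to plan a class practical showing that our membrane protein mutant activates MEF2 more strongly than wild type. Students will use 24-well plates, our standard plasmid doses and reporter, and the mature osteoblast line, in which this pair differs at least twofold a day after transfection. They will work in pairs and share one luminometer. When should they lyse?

These are two overexpressed variants, so I wonder whether quantity could disguise their difference. Damaged versions of the plant immune receptor RPS4 can look fully functional when overexpressed in leaves, possibly because the excess compensates. In pre-osteoblasts, two active variants of unequal strength can draw level by 24 hours, probably through saturation.

For that to spoil the practical, wild type would have to catch up before harvest. But the class has the mature line, where these very variants remain apart at a day, so an early harvest would solve nothing.

I'll specify ordinary 24-hour lysis at our standard doses. Students will calculate each variant's induction over the neutral control and report the ratio of mutant to wild type.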